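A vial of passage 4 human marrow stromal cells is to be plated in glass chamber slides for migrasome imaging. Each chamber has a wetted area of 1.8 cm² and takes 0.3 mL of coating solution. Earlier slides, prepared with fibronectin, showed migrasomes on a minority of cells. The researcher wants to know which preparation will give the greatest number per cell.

Begin with how a migrasome enters the count. It must form on a retraction fibre and remain there until fixation. Fibres arise when a cell crawls away, and also when a stationary cell draws back its edge.

Let M and S be the average numbers formed per cell by these two routes, and let R be the overall fraction retained. The average count is then N = (M + S) × R.

Selecting fibronectin for migration considers only M. A surface with little crawling can still win through S or R. Poly-L-lysine tends to do so, probably by gripping fibres more tightly, although its effects on formation and retention have not been separated.

The working dose is 5 µg/cm², so each chamber needs 5 × 1.8 = 9 µg of poly-L-lysine. In 0.3 mL, that is 30 µg/mL. Since detachment reduces R, fix at about 24 hours. Since S can arise on any side, count around the complete outline.

The equation cannot prove the ranking, and evidence remains sparse. Check median counts against fibronectin at 5 µg/cm² in three independent platings, with over 50 cells per coating each time.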